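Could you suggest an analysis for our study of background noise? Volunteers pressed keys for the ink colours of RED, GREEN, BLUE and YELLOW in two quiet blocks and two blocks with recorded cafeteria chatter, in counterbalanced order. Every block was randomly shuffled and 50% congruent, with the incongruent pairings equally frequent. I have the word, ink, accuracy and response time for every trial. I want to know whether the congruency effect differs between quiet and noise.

The standard interaction test will answer this. Block comparisons need more care when recurring words are mostly congruent in one block and mostly incongruent in another. A word brings back the response from its latest appearance, even several trials ago, and unequal proportions change how often that response helps on congruent and incongruent trials.

Your blocks all have the same proportion and the same four colours. The retrieved response will be right on about half of congruent trials and a sixth of incongruent trials, in both quiet and noise. There is no imbalance between conditions to correct.

1. Remove errors and the trials directly after them, and apply your usual response time limits.
2. Code congruency and noise as ±0.5.
3. Fit a multilevel model with `cong * noise`, including participant intercepts and slopes.
4. Report the interaction, its confidence interval and both congruency effects.

Findings on this kind of retrieval vary between labs, so if you later vary the proportions, test its contribution in those data. For the present question, go ahead with the ordinary model.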